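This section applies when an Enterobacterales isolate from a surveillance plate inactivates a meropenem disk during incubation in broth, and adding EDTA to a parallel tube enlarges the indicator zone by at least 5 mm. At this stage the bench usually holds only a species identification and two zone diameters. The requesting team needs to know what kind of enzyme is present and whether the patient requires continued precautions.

1. Report both zones as "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed," and continue precautions. The heavy inoculum lets weak serine enzymes exhaust the disk, and EDTA may imitate inhibition by suppressing cells. The frequency of this error is unknown.
2. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with a matching gene confirms a metallo-β-lactamase (MBL). Continue after susceptible, PCR-negative results, because IMP-27 producers can give them too.
3. Repeat the mCIM using imipenem and imipenem-relebactam disks with serine and MBL controls. Relebactam does not inhibit MBLs, so zone recovery supports a serine enzyme. Never dismiss the eCIM or lift precautions without inhibitor results or sequencing.
4. Separate inhibition from growth effects by incubating a 10 µL loopful with a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA. Plate the disks and compare with both controls, as no cutoff is validated.
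5. Repeat the mCIM on twofold inoculum dilutions. Rapid loss of activity supports an inoculum effect, although true carbapenemases can behave similarly.
6. Sequence unresolved isolates to find genes that PCR missed, and examine read depth for amplification of the chromosomal β-lactamase gene.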